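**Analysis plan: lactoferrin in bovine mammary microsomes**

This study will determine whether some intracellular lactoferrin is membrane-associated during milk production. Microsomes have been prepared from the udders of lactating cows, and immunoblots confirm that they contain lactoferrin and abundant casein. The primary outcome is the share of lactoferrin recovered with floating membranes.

Carbonate will not define association, because in casein-laden organelles it leaves luminal residue that can float and inflate this outcome. We will instead combine permeabilisation with micelle dissociation, using 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20 for 30 minutes at 4°C. Membranes will be pelleted, washed and floated from 60% sucrose. Because existing evidence is qualitative and limited to rats, a preparation will count only if calnexin floats and protein disulfide isomerase is almost entirely extracted.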